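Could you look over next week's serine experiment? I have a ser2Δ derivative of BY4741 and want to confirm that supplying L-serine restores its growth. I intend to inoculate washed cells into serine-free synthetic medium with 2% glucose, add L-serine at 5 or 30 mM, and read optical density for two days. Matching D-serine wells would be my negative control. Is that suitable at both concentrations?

These growth curves arise because a ser2Δ mutant needs an outside supply of serine in your medium. Optical density climbs when the supplement meets that need and stays low when it does not.

The concern with concentrated D-serine belongs to chronological aging assays. When BY4741 is left in spent synthetic complete medium, 10–30 mM D-serine extends survival, so using it as the sole reference makes L-serine's benefit look too small. You are measuring growth rescue, however, and D-serine cannot stand in for L-serine as a nutrient at either 5 or 30 mM.

Wash the cells as planned to remove carried-over serine, and start all wells at the same low density. Set up each isomer at each concentration in triplicate. Subtract the medium blank from the readings, then compare the L and D curves at each dose. Growth with L-serine and none with D-serine shows that the L form supplies what the mutant lacks.

Go ahead with D-serine as your negative control at both concentrations.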